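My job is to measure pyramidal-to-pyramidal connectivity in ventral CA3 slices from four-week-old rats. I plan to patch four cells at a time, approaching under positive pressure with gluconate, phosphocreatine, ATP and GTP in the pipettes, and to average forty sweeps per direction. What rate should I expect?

Every synapse will meet my measuring solution before I hear from it. Probes can quietly change living targets, leaving no untouched baseline. RNA-binding beacons, for example, can raise the transcript levels that they report, probably by stabilising the RNA. My exposure is pipette outflow, and if it dampens transmission I'll mistake silence for missing wiring.

I may see 1% or less, even with excellent recordings. Patching can mask these connections, possibly through spilled ATP and GTP; nucleotide-free pipettes or voltage imaging find 4–5%, though the evidence is thin. Before blaming biology or severed axons, I'll interleave standard and ATP/GTP-free internals in separate, matched slices, about 500 directions each. I'll also minimise pressure and repeat approaches, and track rundown.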